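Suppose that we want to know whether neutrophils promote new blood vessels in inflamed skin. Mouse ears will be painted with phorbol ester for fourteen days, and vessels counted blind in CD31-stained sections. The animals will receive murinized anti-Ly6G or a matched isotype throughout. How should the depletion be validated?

The design infers a component's function from its removal. Such inferences can fail when another component with similar abilities becomes more plentiful, and a search for unintended losses will never reveal that.

This antibody can eliminate neutrophils yet increase blood and skin monocytes, by an unknown mechanism. Since monocytes can support vessel growth, a surplus might conceal a neutrophil contribution, or even make neutrophils seem inhibitory.

Validation must therefore detect increases too. Count neutrophils and monocytes per microliter of blood at baseline, a day after each injection and just before the next, and per ear at the end. Avoid gating on Ly6G, which is masked. Require lasting neutrophil loss and depleted-to-control monocyte ratios near one, with narrow confidence intervals. Should monocytes climb, withhold interpretation and repeat with another regimen, such as the less efficient rat 1A8 with its own isotype, confirming that tissue neutrophils fall and monocytes stay level.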